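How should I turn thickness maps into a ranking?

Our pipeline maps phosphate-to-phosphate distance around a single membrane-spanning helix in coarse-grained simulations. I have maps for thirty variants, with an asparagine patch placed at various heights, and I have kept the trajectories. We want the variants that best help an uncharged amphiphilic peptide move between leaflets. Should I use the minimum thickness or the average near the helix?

Either can misrank these variants, because your patch changes depth. A patch near the midplane can lower the crossing barrier by depleting tails in the core, with little water entry or movement of the phosphates. Your maps would make it look unremarkable.

Go back to the trajectories, keeping variants that remain transmembrane for at least a microsecond. Average the number of tail beads in a disk of radius 2.0 nm around the helix, extending 0.5 nm to either side of the midplane. Count water in a larger cylinder, of radius 2.5 nm and extending 2.0 nm each way. Repeat for a fully hydrophobic helix in the same bilayer.

Put first the variants that lose the most tails relative to that control, and use added water for near ties. Expect small differences, so estimate errors from replicas. When you cannot distinguish variants, choose the deeper patch.

Findings vary between groups, and the cutoffs may need adjusting for your membrane. Test the order by computing barriers for your leaders and the most hydrated variant.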